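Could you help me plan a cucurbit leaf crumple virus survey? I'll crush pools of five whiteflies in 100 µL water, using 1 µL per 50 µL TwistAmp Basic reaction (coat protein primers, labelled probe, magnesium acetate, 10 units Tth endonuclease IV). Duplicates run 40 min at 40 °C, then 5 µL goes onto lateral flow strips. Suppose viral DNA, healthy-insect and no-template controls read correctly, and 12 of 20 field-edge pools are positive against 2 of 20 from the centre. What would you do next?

My first thought is whether crude whitefly extract could inhibit amplification or probe cleavage and hide carriers. Neither clean viral DNA nor a healthy-insect negative tests that. But each 50 µL reaction receives only a twentieth of one tiny insect, recombinase amplification tolerates crude material well, and 14 field pools amplified in this same extract. I might miss a very weak carrier, but to create this pattern, inhibition would have to silence about ten centre pools while largely sparing identically prepared edge pools. I see no reason to expect that.

I also wonder about running a thermophile's endonuclease at 40 °C. That is below its optimum, but the positive control shows that ten units over 40 minutes gives a readable signal, and the clean negatives argue against primer or probe artefacts.

So I'd take the difference as real. If carriers are distributed independently among pools, the fraction of insects carrying detectable virus is one minus the fifth root of the fraction of negative pools. That gives roughly 17% at the edge and 2% in the centre, with the centre figure especially loose because it rests on two positives. This fits virus arriving from the margins, although a positive insect shows only that it acquired virus, which could also have happened on infected crop plants at the edge.

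Next I'd keep the assay and look for the source. I'd sample transects inward from each border, recording whiteflies per leaf, and test young crop leaves at the same points, along with nearby weeds, volunteer cucurbits and neighbouring cucurbit or bean crops. I'd confirm a few positives by PCR and sequencing, then repeat the transects weekly to see whether the virus moves inward. Meanwhile, I'd concentrate scouting and whitefly management on the worst borders.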